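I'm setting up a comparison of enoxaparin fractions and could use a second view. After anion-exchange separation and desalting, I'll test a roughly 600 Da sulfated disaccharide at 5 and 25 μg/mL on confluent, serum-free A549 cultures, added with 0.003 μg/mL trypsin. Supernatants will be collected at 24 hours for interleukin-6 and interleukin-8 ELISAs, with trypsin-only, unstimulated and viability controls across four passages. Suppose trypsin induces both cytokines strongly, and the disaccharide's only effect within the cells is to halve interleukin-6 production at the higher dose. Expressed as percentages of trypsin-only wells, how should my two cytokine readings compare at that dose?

At 25 μg/mL, interleukin-6 should read about 50% of the trypsin-only value, and interleukin-8 about 100%.

Both cytokines accumulate in the medium, so with matched cell numbers and volumes, the 24-hour concentrations follow production. Strong induction gives you room to see a twofold fall, and normalizing each cytokine to its own trypsin-only wells removes differences in absolute abundance.

The thing to consider with a heparin derivative is whether it could bind a cytokine outside the cells, particularly interleukin-8, and change its recovery or detection. Appreciable binding generally needs longer chains, roughly a hexasaccharide or more. Your disaccharide, at about 40 μM before any assay dilution, should bind too weakly to compete with high-affinity ELISA antibodies or to release much interleukin-8 from cell-surface heparan sulfate. Desalting also removes the elution salt that might otherwise disturb the cultures.

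Calculate the percentages within each passage and then summarize across the four. You should see a selective halving of interleukin-6, with interleukin-8 and viability essentially unchanged.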